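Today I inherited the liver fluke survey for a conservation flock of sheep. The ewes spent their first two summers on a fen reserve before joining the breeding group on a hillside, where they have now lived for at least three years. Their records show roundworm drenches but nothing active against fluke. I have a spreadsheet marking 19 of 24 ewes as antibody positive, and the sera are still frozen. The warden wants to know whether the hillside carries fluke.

I cannot date these infections from a positive label. Flukes can survive for years in untreated sheep, so the fen could account for most of this group. I will retrieve numerical antibody readings, compare them by age, and request coproantigen tests and egg counts. Declining antibodies would fit persistence, although I cannot assume that tentative cattle patterns transfer, and sheep may keep shedding plenty of eggs without reinfection. My deciding check will be to graze uninfected, seronegative lambs solely on the hillside and retest them in late autumn for seroconversion.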